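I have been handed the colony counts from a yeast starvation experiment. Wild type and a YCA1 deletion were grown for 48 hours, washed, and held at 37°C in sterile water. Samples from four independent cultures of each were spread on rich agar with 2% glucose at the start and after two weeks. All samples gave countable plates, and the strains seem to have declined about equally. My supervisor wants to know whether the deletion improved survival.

I should compare the surviving fractions in the ordinary way and report the difference with its uncertainty.

Seeing YCA1 beside 2% glucose did make me pause. When stationary yeast sit in glucose without other nutrients, that concentration can be about ten times what full killing requires, and the excess can conceal protection by a deletion. In such an experiment I would retest at the lowest fully lethal dose. These cells, though, starved in water. They only met the glucose afterward, on complete medium used to count survivors, so there is no lethal sugar dose to lower.

For each culture, I will divide final colony-forming units per milliliter by the starting value and take log10. Subtracting the wild-type mean from the mutant mean gives protection in logs, and I will attach a Welch 95% confidence interval, treating cultures as the replicates. If it includes zero, I will write that no benefit was detected after two weeks in water, and give the upper limit to show how much benefit remains possible.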